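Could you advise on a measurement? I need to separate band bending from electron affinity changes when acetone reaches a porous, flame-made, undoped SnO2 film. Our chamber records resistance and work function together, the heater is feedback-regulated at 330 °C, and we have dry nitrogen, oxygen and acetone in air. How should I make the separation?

Most people would worry about gas changes cooling the film, but your regulated heater covers that.

Any separation will mean adopting a reference slope, and if the model behind it is false, the affinity collects the error. It's like scoring a rat's satiety as though its gut were empty before each meal, which attributes earlier food's effect to the latest helping. On flame-made, undoped γ-WO3, oxygen can give a non-monotonic plot, possibly through molecular adsorption, and the analyte's own slope serves better. That failure needs oxygen to do something besides bend the bands, however, and your film is SnO2, the classical band-bending case.

Use the standard calibration. Step oxygen up to 20% in dry nitrogen and plot φ against ln R, whose slope is m_ref·kT, with kT = 52 meV. Then measure acetone in dry air and, with the bulk unchanged, calculate Δχ = Δφ − m_ref·kT·ln(R/R_air).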